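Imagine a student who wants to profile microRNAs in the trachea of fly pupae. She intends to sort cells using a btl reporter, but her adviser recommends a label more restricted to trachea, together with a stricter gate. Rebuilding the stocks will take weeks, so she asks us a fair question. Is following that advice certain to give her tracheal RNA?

No. It is sensible, but the gain is unknown. In embryos, direct btl reporter sorts merely double trachealess, roughly speaking, and retain foreign transcripts that midline controls miss. Pupae need their own test. So have her run small replicate btl sorts, gated against unlabelled animals' cells, and compare tissue markers by qPCR before and after. All must start clearly detectable. Tracheal markers should soar, while epidermal, gut, muscle and other markers nearly disappear, with any midline signal controlled separately. If that fails, she should follow the advice, exclude clumps, retest, and sequence only what passes.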